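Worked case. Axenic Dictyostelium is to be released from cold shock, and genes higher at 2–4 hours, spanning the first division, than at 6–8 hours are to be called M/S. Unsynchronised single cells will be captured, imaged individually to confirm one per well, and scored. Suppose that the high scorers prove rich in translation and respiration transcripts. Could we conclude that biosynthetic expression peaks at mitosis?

Doublets could blend two programs, but imaging each well excludes them.

The weak link is that a molecular state has been named after an outward event in recovering cells. Transcripts generally lead the events they support, and recovery may alter the program itself, so the name can become attached to the wrong genes.

Here the 3-hour sample is already rich in G2 growth transcripts, whereas ordinary M/S markers tend to peak at 5–7 hours. The score is likely to be inverted. The supposed finding would then show only that growing cells express growth genes.

No conclusion about mitosis follows until the signature is rebuilt. Despite its sharpness, the first division represents normal M/S badly, probably through an effect of the cold. From an hourly series, exclude 0–2 hours and contrast the approach to the second division, about 5–7 hours, with 3 hours. Confirm these provisional windows against markers of independently clustered cells, and then score the cells again.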